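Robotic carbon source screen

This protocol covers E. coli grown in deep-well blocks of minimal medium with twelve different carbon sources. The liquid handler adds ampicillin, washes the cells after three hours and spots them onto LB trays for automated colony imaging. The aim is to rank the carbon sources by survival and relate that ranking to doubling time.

Ranking by spot counts is customary, but rich agar can undercount fast growers' injured survivors by tens of times while sparing slow growers, making poor substrates look too protective.

1. Dilute washed cells in their original medium without ampicillin, so injured cells can recover. Run at least three tenfold series to extinction.
2. Incubate until positives stop appearing, because slow substrates need days.
3. Convert positives with a most probable number table, and divide by matching pretreatment estimates to obtain survival.
4. Compare spots with liquid counts for every substrate, because agreement on one cannot validate another.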